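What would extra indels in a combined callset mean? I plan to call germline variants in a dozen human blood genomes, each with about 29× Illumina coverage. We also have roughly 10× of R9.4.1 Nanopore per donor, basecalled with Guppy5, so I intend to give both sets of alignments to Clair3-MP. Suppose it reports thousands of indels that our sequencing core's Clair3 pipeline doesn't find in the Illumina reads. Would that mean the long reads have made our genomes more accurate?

Counting those indels as discoveries would mistake a different callset for a better one. At your depths, expect Clair3-MP to have roughly three times the overall error of Illumina-only Clair3, with indels as the weak spot. That holds even though the joint model was trained on such coverage mixes. Some extra calls may be real, but a count cannot tell you which, or how many true variants went missing.

Results differ between labs, so measure accuracy in your own pipeline. Get a truth sample that was excluded from model training and sequenced with your chemistry, and downsample one chromosome to 29× Illumina and 10× Nanopore. Run your best caller on each platform separately, then run the joint caller. Score SNPs and indels separately, both overall and in the regions you study. Now calculate (1 − joint F1)/(1 − best single-platform F1), drawing another subsample if the answer is close to one.

Keep the core's Illumina calls as your working set, and replace them only where that ratio falls below one.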